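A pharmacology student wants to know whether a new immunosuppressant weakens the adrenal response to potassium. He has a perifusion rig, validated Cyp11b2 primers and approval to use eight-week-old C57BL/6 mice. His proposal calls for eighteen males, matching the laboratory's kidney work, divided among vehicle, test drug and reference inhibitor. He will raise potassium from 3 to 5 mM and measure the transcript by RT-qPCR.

**1. Which change would most improve his chance of getting an answer?**

He should order females. Their adrenal fragments roughly double Cyp11b2 mRNA after 90 minutes at 5 mM K+, whereas male fragments are expected to remain near 1.0-fold. Without induction, a potent inhibitor and an inert drug look alike. Both sexes raise aldosterone on a high-potassium diet, but that does not predict how isolated tissue behaves. The reason for the difference is unknown.

**2. How should he run and analyze the experiment?**

He should start with about six females per treatment and feed a diet below 0.02% potassium overnight. This presumably lowers baseline expression, although its necessity is untested.

Next he removes the fat, quarters each adrenal, and perifuses the two glands separately with carbogen-gassed medium at 37°C and 0.15 mL/min. After 30 minutes at 3 mM K+, he adds vehicle, test drug or 10 nM tacrolimus for 60 minutes. Continuing treatment, he switches all pieces of one gland to 5 mM for 90 minutes and leaves the opposite gland at 3 mM.

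For each gland, ΔCt is Cyp11b2 Ct minus reference Ct. Each mouse's ΔΔCt is stimulated ΔCt minus control ΔCt, and its fold change is 2^(−ΔΔCt). He compares ΔΔCt between drug and vehicle. Tacrolimus should abolish induction.

**3. What should he confirm before committing the full cohort?**

A vehicle-only pilot should shift by about one cycle. Its standard deviation, s, gives roughly 16s²/d² mice per group for 80% power to detect d cycles. If nothing shifts, he should check sex and diet before raising potassium or extending exposure.

The evidence for male unresponsiveness is slim, and other strains or stronger stimuli might work. If he needs males, he must first establish a working stimulus, run females alongside as positive controls, and analyze each sex separately.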